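The dye QUMA-1 is meant to reveal four-stranded RNA structures, and does so selectively in human cells. In fixed malaria parasites, much of its glow comes from DNA, probably at chromosome ends, so total brightness overstates the RNA.

Similarly, several bacterial genes are used to detect a bile acid pathway in stool. In short bowel syndrome they turn up even when its products are nearly absent, probably because other bacteria carry similar genes. Each indicator, moved to new material, counts extra things under the old name.

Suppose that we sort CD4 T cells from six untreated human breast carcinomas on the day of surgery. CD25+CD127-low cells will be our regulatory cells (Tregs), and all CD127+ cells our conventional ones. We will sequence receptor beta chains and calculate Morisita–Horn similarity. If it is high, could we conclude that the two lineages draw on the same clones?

CD127 earned its meaning in blood, as the dye did in human cells. Any Treg-like cells retaining it would correspond to the parasite DNA or the unrelated genes, adding false signal. Sharing between two Treg-like groups would then pass for sharing between lineages.

Limited evidence shows that breast tumor CD25+CD127+ cells can indeed resemble activated Tregs and participate in much of the sharing, so high similarity would not establish that conclusion. Unlike stray fluorescence, these cells are worth keeping, since they may be an intermediate.

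1. Collect CD25-negative, CD25+CD127-low and CD25+CD127+ cells separately.
2. Compare single-cell FOXP3, CCR8, LAYN and CTLA4 across them within each tumor.
3. Report all three pairwise similarities per patient, and the clones common to all three.
4. Measure sort purity, because 1–3% contamination can explain clones that dominate one tube but are rare in another.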